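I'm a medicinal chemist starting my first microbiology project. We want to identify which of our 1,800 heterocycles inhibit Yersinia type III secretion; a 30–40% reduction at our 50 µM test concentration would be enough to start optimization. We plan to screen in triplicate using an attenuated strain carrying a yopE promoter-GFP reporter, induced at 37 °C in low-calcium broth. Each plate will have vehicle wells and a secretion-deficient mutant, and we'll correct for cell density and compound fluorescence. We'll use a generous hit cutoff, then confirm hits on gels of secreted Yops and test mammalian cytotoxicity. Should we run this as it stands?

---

Are the usual screening artifacts covered? Mostly, yes. Density correction helps with growth effects, and compound fluorescence is accounted for. Gels will remove false hits. But gels can't rescue compounds that the screen never flags. So I care most about misses.

Why should a promoter report secretion at all? In Yersinia, the two are linked by feedback. A working apparatus exports the negative regulator LcrQ, called YscM in some species, and yop expression rises. If secretion is blocked, the regulator stays inside and expression stays low. I therefore expect the mutant to look convincingly dim.

Does that mean a partial block gives partial dimming? Not necessarily. A cell secreting at 60 to 70 percent of normal may still export enough regulator to keep the promoter nearly fully on. GFP is also stable, so anything made before a compound acts will linger. The modest inhibitors you want could look just like vehicle.

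Would the controls warn you? No. Vehicle and mutant mark only the two ends of the response. The plate statistics could be excellent while the assay is blind to your target range. Would triplicates and a generous cutoff help? They help with a small signal, but not with an absent one.

What would track a modest effect more faithfully? I would measure exported protein. A Yop fused to a secretion-compatible enzyme, such as beta-lactamase, can be assayed in cleared supernatant. That is practical for 1,800 compounds.

I wouldn't run it as it stands. I'm confident about the feedback, though less sure how much it flattens the response in your strain. Make secreted protein the primary readout. Before screening, check with diluted supernatant that the assay resolves a 30 percent drop. Then follow with your gels and cytotoxicity tests as planned.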